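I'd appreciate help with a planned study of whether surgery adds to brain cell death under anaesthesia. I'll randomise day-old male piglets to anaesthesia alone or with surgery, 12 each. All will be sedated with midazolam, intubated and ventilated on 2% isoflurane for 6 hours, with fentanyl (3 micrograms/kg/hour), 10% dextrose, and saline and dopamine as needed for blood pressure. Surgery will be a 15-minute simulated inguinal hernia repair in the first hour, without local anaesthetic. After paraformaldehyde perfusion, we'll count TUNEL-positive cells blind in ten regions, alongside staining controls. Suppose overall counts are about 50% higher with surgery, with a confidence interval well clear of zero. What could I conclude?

The count begins with cells dying in the living brain. Normal developmental death and any injury from isoflurane, midazolam or fentanyl occur in both arms, so randomisation leaves surgery as the systematic difference. Surgery could, however, act through blood pressure, oxygenation, temperature or the treatment needed to maintain them. To produce 50% more death overall, such a disturbance would probably have to be substantial or sustained. A superficial 15-minute operation with little blood loss, in ventilated animals receiving glucose and pressure support, is unlikely to cause that. Routine records of temperature, gases, glucose, pressure and dopamine use can confirm it. Modest changes caused by the operation would be part of its effect.

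Next, an injured cell must fragment its DNA before perfusion. About five hours is enough for early apoptotic death to become detectable, although slower deaths will be missed, and little of the new debris should have been cleared. The count is therefore an early snapshot, which limits claims about eventual cell loss but does not undermine a difference seen at six hours.

Finally, the cell must be fixed, sectioned, labelled and counted. Processing can create or hide TUNEL signal, but it would have to do so unequally between arms to explain the result. With shared processing, staining controls and an operation far from the brain, there is little reason to expect that. The label does leave cell identity and mode of death unresolved.

The supported conclusion is that adding this surgery increased early brain cell death, measured by TUNEL, by about half over anaesthesia alone in day-old male piglets, with the confidence interval giving the plausible range. This applies to the regimen used, with fentanyl and no local block. It would not by itself establish whether nociception or inflammation was responsible, that every region was affected, or that there is lasting impairment in piglets or infants.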